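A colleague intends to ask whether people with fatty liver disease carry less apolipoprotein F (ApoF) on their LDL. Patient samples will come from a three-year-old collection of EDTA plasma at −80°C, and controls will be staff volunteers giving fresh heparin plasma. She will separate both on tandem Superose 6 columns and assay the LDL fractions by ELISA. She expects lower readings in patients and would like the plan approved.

**Review.** This design is likely to give lower patient readings whether or not the disease has any effect. Human plasma at −80°C gradually loses ApoF from the LDL peak, about a fifth by six months and most of it after long storage. Meanwhile, a new ApoF peak forms near 96 kDa, outside the fractions she plans to assay. Her groups also differ in anticoagulant.

Newly collected plasma from both groups, frozen for two months at most, would be best and would need only the LDL peak. To use the archive, she should work as follows.

1. Replace the staff controls with EDTA controls stored equally long. This matters even after summing peaks, which has not been shown to reproduce fresh values.
2. Run one of the oldest samples beside fresh EDTA plasma, using the steps below. Avoid hypertriglyceridemic samples, whose LDL may carry no detectable ApoF. A 96 kDa peak in the archived sample alone supports summing. Its absence, with ApoF still clearly measurable in LDL, suggests that the LDL peak is enough.
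3. Measure lipids before passing the plasma through a 0.45 µm filter, which preserves ApoF but removes as much as half the triglyceride.
4. Separate 250–500 µL into 1 mL fractions. Use cholesterol to find LDL and size standards to find 96 kDa.
5. Extend the ELISA from before LDL to past albumin. Divide the peaks at the valleys, and total concentration times volume in each.
6. Calculate estimated LDL-bound ApoF as (LDL-peak ApoF + 96 kDa-peak ApoF) ÷ plasma volume loaded. The new peak is included because it probably comes from LDL, given that the 470 kDa HDL pool appears stable.
7. Check that all three peaks hold about 90% or more of the loaded ApoF, bearing in mind that recovery does not identify the new peak's source.

The plan should go ahead with matched archived controls and both peaks assayed, and the sums should be reported as estimates.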